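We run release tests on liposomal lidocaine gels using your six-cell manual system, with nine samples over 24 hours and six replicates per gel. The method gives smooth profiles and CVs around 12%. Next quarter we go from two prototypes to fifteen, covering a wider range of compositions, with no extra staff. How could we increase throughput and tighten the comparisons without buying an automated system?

I'd shorten the test to six hours and screen in triplicate. First, reanalyse your existing data, plotting cumulative release per area against the square root of time. If the early slopes tell the same story as the full profiles, sample at 0.5, 1, 2, 4 and 6 hours.

Run five different gels plus one reference gel each day, changing the groupings and cell positions so that each prototype appears on three days. That takes nine runs and 270 samples instead of fifteen and 810. Compare slopes with day as a blocking factor. At your CV, triplicates only resolve differences of roughly 30 to 40%, so give the best three or four your full 24 hour test with six replicates.

To reduce scatter, apply a weighed dose that fills the dosing ring, degas the receptor, check for bubbles after each refill and confirm 32 °C at the membrane. Staggering starts by two minutes keeps sampling punctual.

Before committing, pilot the likely fastest and slowest gels. Check that receptor lidocaine stays below a tenth of its solubility, and fit slopes only up to about 30% released. Record each gel's pH and free drug fraction too, since both drive early release. If the gels only separate later, leave the cells overnight and add one 24 hour sample.

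A membrane that suits two gels may slow others and distort your ranking, so also pilot the highest and lowest lipid gels on yours and a second material. Compare slope, lag and drug extracted from the used membranes. If the membrane effect differs between gels, favour the one with less retention and lag, and check finalists on both.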